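When you use a processed EEG monitor during anesthesia deep enough to cause burst suppression, a high artifact percentage need not mean movement. In dogs monitored with SedLine, heavily suppressed EEG can be flagged as artifact while muscle activity is low. Discarding stretches on artifact percentage alone can then remove the deepest periods. Yet low artifact does not rule out heavy suppression, and artifact can peak while the dog is awake.

Under sevoflurane, average artifact at peak suppression is well above the awake value, reaching roughly 50% with wide scatter at 2.5 times the minimum alveolar concentration (MAC). Under isoflurane and propofol, it is below the awake value, at around 5% or less, although flat EEG is sometimes flagged under isoflurane too. The difference is unexplained. The drug is a possible reason, but so are the degree of suppression, recording conditions and variation among dogs. Running the drugs side by side would settle whether the drug matters.

The high sevoflurane readings occur with high doses given early in anesthesia and with low blood pressure, so they cannot be credited to depth alone. One possible explanation is that background noise dominates as cortical activity vanishes. Another is poor electrode contact or interference that fades with time.

Read the raw trace, suppression ratio and muscle activity together before judging depth or discarding flagged stretches. To check your setup, mark flat and continuous stretches in the raw trace, then compare their artifact readings within each animal while muscle activity is low and the electrodes are untouched. If artifact repeatedly rises with flat EEG and falls as activity returns, excluding on artifact will remove deep periods. If it stays high in both, look for electrode faults or interference. If it stays low in both, suppression is not being flagged.

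This behavior is known in healthy beagles with needle electrodes and no surgery. Check first before assuming that it carries over to other monitors, electrodes, species, drug combinations or surgical cases.

Routine exclusion is still right for a moving dog with high muscle activity and an unsuppressed trace, or for a confirmed electrode fault at any depth. It also loses almost nothing at 0.75 to 1.5 MAC sevoflurane, where suppression is mild and artifact averages under 1%.

Wherever heavy suppression is possible, expect that artifact may be high or low, and decide what to keep from the raw trace, suppression ratio and muscle activity.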